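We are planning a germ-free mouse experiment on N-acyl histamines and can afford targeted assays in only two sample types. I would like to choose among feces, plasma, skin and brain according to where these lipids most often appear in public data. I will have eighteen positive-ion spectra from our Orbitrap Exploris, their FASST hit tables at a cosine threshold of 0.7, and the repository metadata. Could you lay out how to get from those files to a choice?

The step that could most affect your choice is scoring the hits against their raw spectra. In FASST searches with positive-mode Orbitrap spectra of acyl amides, most hits then fail 0.7. The cause is unknown, and you can't assume that your four sample types will lose equal shares. A ranking taken straight from the tables would rest mostly on hits that miss your threshold on raw data.

1. Record the search settings. Precursor and fragment tolerances of 0.02 Da are workable. Save the universal spectrum identifiers of all queries and hits.

2. Submit every pair to the GNPS spectrum resolver with matching settings, and collect its raw cosine.

3. Count failed retrievals separately. A sample type whose files are unavailable shouldn't be mistaken for one whose spectra match poorly.

4. Keep pairs that score above 0.7 with three or more matched ions. Be prepared for a much shorter list.

5. Only now join the metadata and count the matches for each lipid in each sample type.

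6. Set those counts beside the unfiltered ones, and report both. Compare survival across the eighteen queries and four sample types instead of applying a single correction factor. Check whether the same two sample types lead.

7. Interpret the ranking as one of putative matches. Filtering shows which hits meet your threshold on raw data, but it isn't established that it makes identifications more accurate. A sample type without matches may still contain the lipids.

8. When setting up the assays, confirm the key compounds against standards under identical conditions. Agreement within 0.1 minutes in retention time, and within 2% in collision cross section where measured, is workable.

Commit your assay budget to the two sample types that lead after filtering.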